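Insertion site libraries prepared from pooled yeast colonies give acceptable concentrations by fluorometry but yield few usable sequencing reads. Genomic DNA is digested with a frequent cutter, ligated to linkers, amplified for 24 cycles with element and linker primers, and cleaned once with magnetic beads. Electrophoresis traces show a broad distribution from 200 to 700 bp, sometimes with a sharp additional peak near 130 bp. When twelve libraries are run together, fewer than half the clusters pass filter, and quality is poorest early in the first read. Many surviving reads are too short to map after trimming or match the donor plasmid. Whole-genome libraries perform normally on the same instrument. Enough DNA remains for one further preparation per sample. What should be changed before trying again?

Change the sequencing setup first, because low base diversity most likely explains the poor filtering: every read starts with the same element or linker sequence. Test this without spending genomic DNA by cleaning the existing pool twice with 0.8 volumes of beads, quantifying by qPCR, and running it at about 30% lower loading with 20 to 30% PhiX. For new libraries, use primers with staggered spacers of zero to seven bases.

The 130 bp peak is probably adapter or primer dimer, which clusters efficiently and gives unmappable reads. Reduce the linker concentration and clean up after ligation as well as after PCR. If the peak persists, gel purify 250 to 700 bp.

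Donor reads arise from retained plasmid and, with an LTR element, priming from the other LTR into the element itself. After ligation, digest with an enzyme that cuts those unwanted fragments but spares the linker and the stretch from primer to element end. Use a linker with a blocked short strand so that amplification must start from the element primer.

Pilot this on expendable DNA, then on part of each sample, splitting the PCR across several tubes at 18 to 20 cycles if yield allows. If the cleaned pool already gives enough unique junctions, you can skip the new preparation.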